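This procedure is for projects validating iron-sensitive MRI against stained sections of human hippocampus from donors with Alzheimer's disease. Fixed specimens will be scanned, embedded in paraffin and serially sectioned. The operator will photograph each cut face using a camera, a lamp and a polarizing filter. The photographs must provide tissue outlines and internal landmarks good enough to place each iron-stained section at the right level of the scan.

A hasty setup at exactly Brewster's angle may leave hippocampal landmarks faint and striped, as happens in neocortex.

1. Position lamp and camera on opposite sides, 57° from the normal, with the polarizer passing s-polarized light, to select the surface reflection.
2. Raise only the lamp a few degrees, aiming downward. This gives usable hippocampal images.
3. Inspect a sloping tissue edge, since excessive offset can expose buried tissue.
4. Identify layers anatomically, because in neocortex the offset reverses gray and white matter brightness.
5. Lock the smallest offset that gives clear contrast, accepting residual stripes.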